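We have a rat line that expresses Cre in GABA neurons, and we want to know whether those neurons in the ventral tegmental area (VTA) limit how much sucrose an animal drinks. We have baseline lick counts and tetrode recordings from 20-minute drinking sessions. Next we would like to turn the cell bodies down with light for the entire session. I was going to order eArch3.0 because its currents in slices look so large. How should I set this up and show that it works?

**Best answer:** The spike counts you record under light arise from an ion pump acting on a living cell and circuit. Over minutes, they reflect how both respond to prolonged pumping, which slice currents and short flashes may not predict.

In VTA GABA cell bodies of awake mice, eArch3.0 inhibition can wane within a minute, while eNpHR3.0 can hold for half an hour. With Arch, unchanged drinking might only mean that the cells resumed firing. I would start with eNpHR3.0. The evidence is thin, labs report mixed results, and rats need their own validation, so step 4 matters most.

1. Inject Cre-dependent AAV5-eNpHR3.0 bilaterally and wait at least four weeks. The mouse volume is about 0.5 µL per site, so check coverage in rats.
2. Begin with continuous 532 or 561 nm light at about 10 mW through 200 µm, 0.22 NA fibers. Illuminate fluorophore-only controls identically.
3. In pilot rats with optrodes, give one-second pulses ten seconds apart. Keep units whose firing drop exceeds 95% of the differences from shuffled light-on and light-off bins. This only tells you which units respond.
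4. Leave the light on for all 20 minutes. Calculate remaining activity as 100 × light-on rate / light-off rate, in bins of seconds for the first minute and minutes afterward. Take the light-off rate from comparable drinking periods, since behavioral state affects firing. A single average could conceal recovery.
5. Test each bin against 100% with Bonferroni-corrected one-sample tests. Late suppression should be about as deep as early suppression, and a climb toward 100% means the cells are escaping. Repeat this if you reduce power to limit heating.
6. If you score drinking after the light ends, record then too, because chloride loading and rebound are possible.

If the pilot passes, describe the effect as sustained suppression, since some firing may remain.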